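# Rest human pancreatic slices for a day before measuring baseline insulin secretion

Human pancreatic slices perifused on the day of cutting give a lower glucose stimulation index (secretion relative to basal release) than slices rested for 24 hours. They even score below ten-day cultures. A same-day baseline therefore makes cultured slices look better preserved than a rested baseline would.

1. Rest slices in culture for 24 hours after cutting. This raises the index, although the best duration isn't established.
2. First try at most three slices and 1 mL of medium per coated 35 mm gas-permeable perfluorocarbon dish, at 30 °C in 21% oxygen. A workable medium contains 5.5 mM glucose, 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin. Change it every 8–12 hours. These long-term culture conditions aren't shown to improve one-day recovery. The special dish may be unnecessary, since ten-day cultures on ordinary transwells also outscore fresh slices.
3. For a workable washout before stimulation, preincubate for 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C, then flush for 90 minutes. This alone does not appear to replace the rest.
4. Compare later time points with the same donor's rested baseline, because donors vary widely. Report absolute basal and stimulated insulin alongside the index.

Transient stress from cutting is a possible but untested explanation. Alternatively, insulin leaking from damaged cells may inflate basal release and lower the index while intact cells respond normally. Resting helps index comparisons either way, although which timing better reflects secretion in the donor isn't established.

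The benefit is known for 120 µm human slices cut on site, and isn't established for diabetic or mouse tissue. Shipped slices tested a day after cutting also usually have a low index. Resting them is unproven, so run the check below, first trying 24 hours' rest after arrival.

To skip the rest or work in another system, split consecutive slices from each of several donors between immediate and rested perifusion, using identical washout and replicate chambers. Record the index and secretion relative to insulin content. If both agree closely between days, immediate testing is adequate, but wide scatter settles nothing. If resting raises the index or response above basal, use rested baselines. If responses weaken, revisit the culture conditions. This shows whether resting matters, but not why.

Same-day work remains right for examining acute injury, comparing fresh slices with identically collected same-day data, or recording starting viability and tissue architecture. When you need a secretion baseline for cultured human slices, rest them for 24 hours after cutting.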